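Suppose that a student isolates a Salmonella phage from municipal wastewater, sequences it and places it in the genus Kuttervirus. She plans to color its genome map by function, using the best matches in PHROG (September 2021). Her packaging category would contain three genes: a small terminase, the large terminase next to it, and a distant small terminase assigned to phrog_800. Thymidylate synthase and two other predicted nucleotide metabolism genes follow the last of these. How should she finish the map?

Before coloring anything, she should look for roles that normally occur once but appear twice. The small terminase is such a role, and the copy away from the large subunit is the one to question. Its match score cannot settle the matter, since a score measures resemblance to a family whatever that family is called.

Two other kinds of evidence are needed. The first is structural. She compares the protein's HHblits profile, built against UniRef30, with pdb70, retains the first hit above 80% probability with an E-value under 1e-3, and inspects its coverage by hand. The second is the gene's neighborhood. When a broad match and the neighbors agree on a different function, and another gene fills the original role, the different function is assigned as putative.

Kuttervirus phrog_800 matches deoxynucleoside kinase structures, which fits its neighbors, so it is probably not a terminase, though its exact substrate remains provisional. She should color it as nucleotide metabolism, name it "putative deoxynucleoside kinase", and preserve the old label, release and evidence in her gene table.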